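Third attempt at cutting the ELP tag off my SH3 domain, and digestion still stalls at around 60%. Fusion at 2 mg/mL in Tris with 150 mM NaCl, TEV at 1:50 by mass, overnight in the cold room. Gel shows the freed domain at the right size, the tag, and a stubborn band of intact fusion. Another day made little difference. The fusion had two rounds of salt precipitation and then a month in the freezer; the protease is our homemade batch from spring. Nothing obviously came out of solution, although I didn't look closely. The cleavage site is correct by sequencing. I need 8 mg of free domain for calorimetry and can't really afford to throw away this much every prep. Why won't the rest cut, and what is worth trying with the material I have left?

My best bet is that the remaining fusion is in small aggregates that hide the site, with fading protease a close second. Both give a plateau, and one small test separates them.

Spin some stalled digest cold at top speed for 15 minutes and keep the pellet for a gel. Add 1 mM fresh DTT to the supernatant and split it four ways: no further addition, fresh TEV at 1:10, fresh TEV plus 1 M urea, and fresh TEV after fourfold dilution in salt-free Tris. Borrow proven TEV if possible. Leave overnight at 20 °C, or colder if it clouds, and compare equal protein loads.

1. The fusion is aggregated if it is enriched in the pellet or cuts only with urea. Salt precipitation and freezing can both cause this without visible cloudiness. Digest in 1 to 2 M urea with extra TEV, and in future cut fresh material after a cold spin.

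2. The protease is fading if fresh enzyme alone finishes the job. TEV is slower in the cold and oxidises without reductant, which you don't mention. Use 1:20 with 1 mM DTT and 0.5 mM EDTA at room temperature, adding a second dose after four hours.

3. Leftover salt is keeping the ELP associated if dilution is what helps. Pellets carry over plenty, so dialyse cold before digesting.

If nothing cuts, try unfolding the leftover fusion in 6 M urea, dialysing it back and digesting again, since SH3 domains usually refold well. Longer term, add a short flexible spacer beside the site.

Meanwhile, harvest what has already cut. Add NaCl to 1 to 2 M, warm until cloudy and spin warm. The domain stays in the supernatant, and the pellet can be redissolved cold for redigestion. Remove TEV by nickel resin if it is His-tagged, or by size exclusion, and dialyse out DTT before calorimetry. Check your scale too: a 7 kDa domain from a 40 kDa fusion needs about 46 mg of fusion for 8 mg, even with perfect cleavage and recovery.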